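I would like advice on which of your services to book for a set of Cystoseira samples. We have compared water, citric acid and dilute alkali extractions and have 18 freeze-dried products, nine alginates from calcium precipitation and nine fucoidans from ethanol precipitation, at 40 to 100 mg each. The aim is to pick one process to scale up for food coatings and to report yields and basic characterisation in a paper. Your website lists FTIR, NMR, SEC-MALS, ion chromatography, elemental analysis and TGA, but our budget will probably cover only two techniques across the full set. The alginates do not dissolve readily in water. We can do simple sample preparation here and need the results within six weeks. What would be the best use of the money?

I'd book ion chromatography and SEC-MALS, in this order:

1. Have all 18 hydrolysed, alongside a known alginate for recovery, and analysed for mannuronic and guluronic acids, fucose and glucose. Calcium precipitates from mild extractions can be mostly non-alginate, including fucoidan or calcium citrate, and alginate can escape into the "fucoidans". Base yields on mass times measured content, since weight alone could pick the wrong process.
2. Convert the confirmed alginates, which are probably insoluble because they are calcium salts. Wash 20 to 30 mg three times with 0.1 M HCl, rinse, dissolve by adjusting to pH 7 with dilute NaOH, and freeze-dry. Try one first.
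3. Send about 10 mg of each, and of each fucoidan, for SEC-MALS by week three. Molecular weight depends strongly on extraction and affects film strength.

Spend any savings on NMR of the winning alginate, since reviewers will expect a reliable M/G ratio. FTIR checks identity but won't correct yields. If fucoidan is your main product, swap SEC-MALS for elemental analysis to estimate sulfation.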